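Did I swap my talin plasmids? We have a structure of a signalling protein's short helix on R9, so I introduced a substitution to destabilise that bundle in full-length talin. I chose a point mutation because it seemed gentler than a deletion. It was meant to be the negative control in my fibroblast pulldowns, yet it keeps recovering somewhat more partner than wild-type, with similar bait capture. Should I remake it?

Your plasmids may be fine. R9 binds talin's head to keep the molecule closed, so even one destabilising substitution could uncover other helix-binding bundles. Their contribution can exceed that of the damaged site, while closed wild-type binds poorly.

For your negative control, change the partner helix's most buried hydrophobic residues to alanine, which should also erase the extra signal. Then assay R9 and other bundles separately to look for additional sites. Your blot alone cannot establish opening, so compare an independently activated talin with and without your substitution.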